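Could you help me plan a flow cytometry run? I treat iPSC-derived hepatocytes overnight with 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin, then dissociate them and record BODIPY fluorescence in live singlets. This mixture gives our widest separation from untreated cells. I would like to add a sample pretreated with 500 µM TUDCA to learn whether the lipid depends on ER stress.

Your 200 µM palmitate stands out, because that load can completely hide TUDCA rescue that is visible at 0–50 µM. Much of the fluorescence will come from fatty acids alone.

Keep the oleate and run 0, 50, 100 and 200 µM palmitate, each with and without thapsigargin, with and without TUDCA. At every level, subtract the fatty-acid-only fluorescence from the stressed sample's to see what thapsigargin adds. Judge TUDCA by how much of that increment it removes at the lowest load giving a clear gap. That load may differ between cell lines.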